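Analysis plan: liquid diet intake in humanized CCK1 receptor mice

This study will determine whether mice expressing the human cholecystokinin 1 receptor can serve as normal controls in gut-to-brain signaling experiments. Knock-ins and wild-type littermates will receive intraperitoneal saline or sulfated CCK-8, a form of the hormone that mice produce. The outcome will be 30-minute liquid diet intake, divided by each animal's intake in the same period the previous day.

Because one high dose can conceal reduced sensitivity in a humanized line, we will use two as a precaution. The lower will be a dose that clearly but submaximally reduces intake in littermates, and the higher will be fivefold greater. Both genotypes will receive saline and both doses.

The primary test will be the genotype-by-dose interaction. A smaller knock-in response at the lower dose only will be classified as reduced sensitivity. If submaximal responses match, we will accept the line as normally sensitive to CCK-8.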